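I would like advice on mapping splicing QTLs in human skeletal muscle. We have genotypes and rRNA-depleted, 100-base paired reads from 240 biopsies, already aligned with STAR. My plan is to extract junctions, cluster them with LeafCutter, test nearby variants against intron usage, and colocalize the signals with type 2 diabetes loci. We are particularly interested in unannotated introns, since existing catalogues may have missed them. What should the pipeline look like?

The usual route is to keep canonical junctions with good overhangs and support in many donors, but that retains introns the aligner invented. When an unspliced read from a repeat differs from the reference, STAR may fit it better by jumping to a nearby copy. A polymorphism can cause that mismatch, so the false junction can track genotype and yield a convincing QTL. Your intron-rich libraries are especially exposed.

Put EASTR between alignment and junction extraction, or reproduce it:

1. For every junction, cut out a 100-base genomic window centered on each splice site.
2. Compare the pair in minimap2, using k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32 and extension 2/1. Retain junctions that give no alignment.
3. For the remainder, use Bowtie2 end-to-end to count genomic hits for three sequences: the central 30 bases of each aligned segment, and the 15 exonic bases on either side joined together.
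4. If similarity covers at least seven bases on both sides of both sites, with starts under 14 bases apart, flag the junction when both segments map repeatedly or the joined sequence maps contiguously.
5. Otherwise, retain probable exon duplications, which have offsets of 43 or more and no hit for the joined sequence. Flag what is left only if both segments hit roughly ten times or more.
6. Delete alignments supporting flagged junctions in all donors, and screen your annotation as well.

Check that the losses are mostly unannotated and have low SpliceAI scores, and examine tandem gene families. Only then cluster, because a false junction distorts the usage ratios of real introns in its cluster. Proceed to association and colocalization, reporting flagged fractions by genotype at your lead loci.

Flags rest mainly on annotation agreement, and passing does not prove splicing. Confirm your key introns by sequencing RT-PCR products.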